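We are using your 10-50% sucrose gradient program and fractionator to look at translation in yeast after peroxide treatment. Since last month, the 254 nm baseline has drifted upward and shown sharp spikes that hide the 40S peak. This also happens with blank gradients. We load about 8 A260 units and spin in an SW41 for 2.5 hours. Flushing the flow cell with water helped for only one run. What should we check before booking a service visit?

The likeliest cause is a dirty flow cell that traps bubbles, since residue would explain the drift, air the spikes, and both the brief improvement after flushing. The blanks rule out your samples. Check these in order:

1. Clean the cell and tubing with warm water, soak for 20 to 30 minutes in mild detergent approved in the manual, then rinse thoroughly. Water alone removes sucrose but leaves films.
2. Look for air entering at fittings, cracked tubing, or the piston or piercing seal. Replace worn parts and prime the line. Degas your solutions, including any chase solution, because cold liquid releases gas as it warms.
3. Make fresh, filtered sucrose solutions, particularly if you changed lots last month. Sucrose impurities and oxidized DTT can raise the baseline, so compare your 10% and 50% solutions at 254 nm in a spectrophotometer.

To separate these quickly, warm up the detector for 30 minutes and record degassed water for 10 minutes with the pump off, then on, followed by a fresh blank gradient. Spikes only during flow suggest air, while drift only with the gradient implicates the solutions.

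Book service if the trace remains unstable with clean, stationary, bubble-free water, as that points to the lamp or electronics. Hold your peroxide lysates at −80°C until two consecutive blanks run smoothly, and flush with warm water after every session.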